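If cells barely stain for HIV envelope protein, a vaccine researcher will naturally assume that they make little of it. They may make plenty. A sugar chain beside the receptor-binding site can keep the antibody off, and an antibody against a different part of the protein then shows how much is there.

Structural biologists can be fooled by the same protein. Some antibody fragments attach to its separate subunits but leave closed assemblies of three untouched. The site is still there, probably covered by the neighbours, and a version that opens more readily can bind. In each case the target is present, but its surroundings keep the probe away.

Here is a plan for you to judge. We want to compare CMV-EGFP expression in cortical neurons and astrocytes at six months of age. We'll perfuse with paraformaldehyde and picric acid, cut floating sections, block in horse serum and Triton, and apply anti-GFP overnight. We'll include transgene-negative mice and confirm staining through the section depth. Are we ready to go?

Notice that every count rests on a single antibody finding its site in crosslinked material. Obstruct some of those sites and you underestimate the protein, however clean your controls. GFP is our envelope protein, and fixation probably supplies the obstruction. The analogy can't tell you which cells will vanish, but in this preparation astrocytes stain weakly while neurons stay bright. We would probably report neuronal preference for a reporter that both express. Our controls test only for false signal and for antibody entry.

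So we need another step. We have no need to redesign the protein, as the structural biologists do, because we can treat the section. Before you block, heat it to 80°C for 15 minutes in 0.1 M Tris at pH 8.0 with 50 mM glycine. Run unheated neighbours too, and negative tissue both ways. Identify astrocytes with S100β or SOX9, since GFAP misses many in cortex. If more of them are GFP-positive after heating, at identical settings and with blank negatives, use retrieval throughout.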